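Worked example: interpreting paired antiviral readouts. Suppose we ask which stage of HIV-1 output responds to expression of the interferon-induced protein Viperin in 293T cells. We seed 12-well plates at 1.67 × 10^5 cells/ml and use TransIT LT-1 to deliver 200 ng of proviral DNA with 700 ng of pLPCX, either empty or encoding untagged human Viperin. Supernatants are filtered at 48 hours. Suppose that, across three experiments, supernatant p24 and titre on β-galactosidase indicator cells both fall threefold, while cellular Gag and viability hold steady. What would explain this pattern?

I start with what each measurement requires. Supernatant p24 stands in for particle number when most of it comes from virions released by intact cells, and the indicator assay counts particles that can enter, integrate and make Tat. Provirus-transfected 293T cells are standard material for both, since they assemble and release infectious HIV-1 efficiently. They also lack CD4, so reinfection does not blur the stages. Because p24 and titre both fall threefold, infectivity per unit of p24 is unchanged.

Could Viperin simply reduce transfection or viral expression? Explaining the result that way would take something approaching a threefold fall in Gag production or in healthy producer cells. DNA mass and backbone are matched, and cellular Gag and viability hold steady, so I find that unlikely. Nor do I need Gag to pile up when release slows, because much of the cellular pool is never released and retained Gag can be degraded.

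I also wonder whether 700 ng of plasmid makes more Viperin than interferon induces in a macrophage or T cell. It may well, and that would matter for a claim about natural restriction. But the question is which stage responds to Viperin expression in 293T cells. High expression would undermine that reading if it broadly disabled the cells, and the steady Gag and viability argue against this.

I would explain the pattern as a roughly threefold reduction in particle assembly or release, after Gag synthesis. The cells export about a third as much virus, and the particles that escape are about as infectious as usual, so the lower particle yield accounts for the whole loss of titre. These readouts do not separate Gag trafficking, budding and detachment, but they do place the effect at that late stage.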